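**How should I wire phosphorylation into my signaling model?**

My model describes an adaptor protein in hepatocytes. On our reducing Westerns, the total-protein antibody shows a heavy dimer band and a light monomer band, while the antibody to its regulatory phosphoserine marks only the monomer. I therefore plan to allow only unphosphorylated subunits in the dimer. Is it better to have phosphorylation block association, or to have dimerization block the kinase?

**Best answer**

Dissociate the dimer and probe its released subunits before coding either rule. Both assume that the dimer lacks phosphate, yet a complex that withstands SDS can shield a phosphosite on the membrane while the total-protein antibody binds normally.

Since your free monomer is already phosphorylated, isolate the dimer first, with phosphatase inhibitors present. Keep one portion intact. Give equal portions prolonged incubation in 2× SDS loading buffer containing 4% SDS and 200 mM DTT. Sampling between 5 and 60 minutes at 95°C is a reasonable, untested start. Use less heat for longer if fragments or aggregates form.

Using the total-protein antibody, find the gentlest treatment at which the dimer is almost gone and monomer has accumulated. Then blot it alongside the intact portion with both antibodies. Include similarly heated phosphorylated monomer to check that the epitope survives.

If phosphoserine signal emerges, your model needs a phosphorylated dimer, although these blots cannot supply its occupancy. There is too little evidence to say how common such shielding is, so let this check decide.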